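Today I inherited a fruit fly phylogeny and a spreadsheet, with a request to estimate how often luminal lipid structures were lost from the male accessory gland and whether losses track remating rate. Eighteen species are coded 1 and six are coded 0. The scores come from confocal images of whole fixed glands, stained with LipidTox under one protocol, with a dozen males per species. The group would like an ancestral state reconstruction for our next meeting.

Every loss I infer will depend on those six zeros, and each could mean either that the structures are missing or that dye never crossed the epithelium. A shared protocol doesn't ensure equal access, and a dozen males may simply share a barrier. I could end up correlating remating with wall permeability. I'll recode all six as unknown, which leaves no evidence of loss for now.

How often this happens is poorly known, so I can't apply a correction factor. Each species needs checking at the bench.

I'll ask for fixed glands to be punctured and restained, alongside a punctured positive species to show that the structures survive. We need images near the hole, with transmitted light confirming retained contents. I also want differential interference contrast (DIC) images and a repeat with LysoTracker Deep Red, although neither identifies lipid alone.

Structures that stain for neutral lipid earn a 1. Exposed contents negative with both dyes, with nothing similar in DIC, earn a 0. Conflicting or untested species keep their question marks. Then I can run the reconstruction.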